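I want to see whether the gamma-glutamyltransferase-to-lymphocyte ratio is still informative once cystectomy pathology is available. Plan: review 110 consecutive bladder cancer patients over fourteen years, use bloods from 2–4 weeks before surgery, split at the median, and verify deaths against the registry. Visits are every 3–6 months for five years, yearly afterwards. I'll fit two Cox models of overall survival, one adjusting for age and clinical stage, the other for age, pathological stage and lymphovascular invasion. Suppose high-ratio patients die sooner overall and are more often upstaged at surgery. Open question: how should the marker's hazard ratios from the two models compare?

Let's write down what each hazard ratio responds to. The first compares death rates between high-ratio and low-ratio patients of the same age and clinical stage. The second compares them at the same age, pathological stage and lymphovascular invasion status. Since high-ratio patients are upstaged more often, they carry more hidden disease within a given clinical stage. The first model credits that excess risk to the marker, while the second assigns much of it to pathology.

What else could give a signal? Gamma-glutamyltransferase rises with alcohol use, liver disease and metabolic illness, and lymphocytes fall with frailty. These can predict death from other causes, so some association with overall survival could remain in both models. That affects how we explain a residual effect, but gives us little reason to expect the comparison to reverse.

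Could anything hide the shrinkage? Adding strong predictors to a Cox model can move a real independent hazard ratio away from one, even without confounding. That effect is usually modest, and here it would have to outweigh the marker's link to pathological stage, one of the strongest predictors after cystectomy.

Now suppose the marker adds nothing beyond pathology. We would still see a raised hazard ratio in the clinical model, but it would fall to about one in the pathological model. If it carries additional information, it should fall only part of the way.

So we expect a hazard ratio above one in the clinical model and a smaller one, closer to one, in the pathological model. The second answers your question, and upstaging alone cannot tell us how much will remain. With perhaps 50–60 deaths, its confidence interval would extend roughly 1.7-fold or more either way, so we should judge the estimate and interval, since losing significance would not by itself show that the marker is redundant.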